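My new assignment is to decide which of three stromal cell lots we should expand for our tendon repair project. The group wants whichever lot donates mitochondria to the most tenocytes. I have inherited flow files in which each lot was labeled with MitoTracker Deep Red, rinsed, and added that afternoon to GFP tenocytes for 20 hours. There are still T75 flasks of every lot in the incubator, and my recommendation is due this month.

I cannot rank the lots from these files. Donors used on the day of staining are still shedding dye, and tenocytes collect it in their own mitochondria. The apparent winner could simply be the lot that loads and releases the most dye. I need a new run in which every lot gets a full day to lose its excess first.

On Monday, I will give each attached culture 100 nM Deep Red in 10 mL complete medium for 20 minutes at 37°C. A good PBS rinse and five washes with 10 mL growth medium come next. Then comes the part that matters most, which is 24 hours in 12 mL dye-free medium, timed identically for all lots.

On Tuesday, I will pour that off, rinse with PBS, trypsinize, neutralize and spin. Each pellet gets two 10 mL washes in medium before I count it and seed 1:1 with tenocytes.

Every lot needs its own leakage control in every run, with donors held above tenocytes in a 0.4 µm insert for the whole 20 hours. My background is the percentage of positive tenocytes there minus the percentage with unstained donors. A clean final rinse would tell me nothing about later release.

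The evidence for a day's wait is narrow and comes from microscopy, and our cytometer may see fainter leakage. Before the ranking run, I will therefore try 1, 6, 16 and 24 hours, and pick one interval that leaves all lots with background near zero and no median shift. I must also check donor brightness, because a fast-growing lot could dilute its label and lose unfairly.

Waiting cannot rule out dye crossing cell contacts. Before recommending a lot, I want confocal stacks and movies showing distinct, moving mitochondria inside tenocytes, rather than evenly stained networks, plus confirmation with a mitochondrially targeted fluorescent protein.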